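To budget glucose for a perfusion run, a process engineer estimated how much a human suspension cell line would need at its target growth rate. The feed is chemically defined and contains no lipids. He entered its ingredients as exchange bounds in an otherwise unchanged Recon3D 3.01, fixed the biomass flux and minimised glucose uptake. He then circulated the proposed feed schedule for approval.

The schedule risks underfeeding, because a default triglyceride sink contributes free carbon and energy. Simply blocking it makes the target infeasible, as the acyl placeholders in membrane lipids have no synthesis route.

He should close sinks and demands, then add a reversible cytosolic reaction turning one each of palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. That product must also interconvert with Rtotal2-CoA and Rtotal3-CoA. Before recalculating the feed, he should establish that all donors can be synthesised, growth is possible, and neither ATP nor carbon appears without uptake.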